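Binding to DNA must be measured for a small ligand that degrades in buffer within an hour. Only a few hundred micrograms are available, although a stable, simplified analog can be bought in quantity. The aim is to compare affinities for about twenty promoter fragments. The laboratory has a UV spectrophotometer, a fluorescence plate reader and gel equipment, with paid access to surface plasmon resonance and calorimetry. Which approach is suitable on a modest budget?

Use fluorescent intercalator displacement in the plate reader. It is cheap, needs little ligand and can compare all twenty fragments within minutes. Develop the assay with the analog, but make the final measurements with the real compound, since simplification may have changed its sequence preference. If a group that contacts DNA was removed, the ranking could even reverse, because one group can both favor the native site and exclude others. This is hard to predict, so run both compounds on all twenty under the same conditions, without using the analog to shortlist.

First, follow the ligand's UV spectrum in assay buffer to find how long at least 90% survives, assuming that the spectrum changes on decay. Keep the remainder as single-use aliquots in dry DMSO at −80 °C, provided it is stable there.

In black plates, pre-equilibrate 50 to 100 µL per well of DNA at about 5 µM base pairs with 2.5 µM thiazole orange, in neutral buffer containing 100 mM NaCl. Read with excitation near 500 nm and emission near 530 nm, add ligand by multichannel, mix, and read again at two, five and ten minutes. Use the earliest plateau, keeping timing identical and DMSO below 2%. Eight concentrations spanning roughly 0.03 to 30 µM, in duplicate, should consume around 100 µg or less for a ligand of molecular weight 500. Include dye-only, ligand-only and nontarget DNA controls, plus deliberately degraded ligand to see whether its products also bind.

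Rank the fragments by the concentration giving half displacement, treating these as relative affinities because dye binding also varies with sequence. Keep the lengths similar. Beyond about 50 base pairs, one good site can be lost in the background, so use short duplexes covering the candidate sites. If those sites are unknown, DNase I footprinting with the analog can suggest them, but only if the two compounds agree on both strong and weak fragments. Otherwise, footprint with fresh ligand and a short incubation.

If the ligand's own fluorescence or absorbance changes on binding, direct titration is a good alternative and an independent check. Pay for surface plasmon resonance only if absolute constants are needed for the best two or three, diluting the ligand just before each injection. Calorimetry and melting curves take too long for the unstable compound and are best kept for the analog.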